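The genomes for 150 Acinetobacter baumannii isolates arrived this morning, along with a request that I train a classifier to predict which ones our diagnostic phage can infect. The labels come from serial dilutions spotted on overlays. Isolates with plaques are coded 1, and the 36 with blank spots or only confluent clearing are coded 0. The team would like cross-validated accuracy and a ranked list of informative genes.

I must first have the 36 zeros passaged with phage in broth and titred on a strain where it plaques. Some may support replication, in which case my model would learn plaque formation instead of infection. Cross-validation against the same labels would hide that. Growth curves cannot settle it either, because phage can multiply without lowering turbidity.

I will request triplicate 6 ml LB cultures, inoculated 1:100 and given 10^4 PFU/ml. They should shake at 37°C for three days with daily hundredfold transfers, and filtrates should be counted before each transfer and at the end. The controls are a known host, phage without cells and cells without phage.

Carryover is at most P0/100^k for starting titre P0 and k transfers, so it ends near 1 PFU/ml. With valid controls, isolates maintaining detectable titres well above that become positives, and those losing the phage become "no infection detected". Delayed or single-culture amplification might be mutation, so it stays unlabelled until repeated from stock. I will retain the overlay scores separately and train on replication shown by either assay.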